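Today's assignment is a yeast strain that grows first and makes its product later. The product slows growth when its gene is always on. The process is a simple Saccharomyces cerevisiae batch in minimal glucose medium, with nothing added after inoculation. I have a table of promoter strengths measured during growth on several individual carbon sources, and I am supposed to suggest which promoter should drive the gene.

The table points to ADH2, which is off on glucose and strong on ethanol. But growing on ethanol is a different state from consuming it after glucose has run out. In our batch, ADH2 could be roughly thirty times weaker than the table suggests. I need time courses in the process itself.

Harvest time sets my first candidate: HXT7 for one day, or SSA1 for two. ADH2 stays as a comparator and TEF1 as a benchmark. I will integrate each ahead of GFP at one locus with one terminator, then grow them in buffered production medium. Samples go to the cytometer early, about every four hours around the shift, and on to harvest, with glucose and ethanol assays to locate the shift. I will divide mean fluorescence by sqrt(FSC × SSC), using mean forward and side scatter, and compare with a GFP-free strain.

I want low early signal and high absolute signal during production. Support for SSA1 is thin and comes from reporters, so I will test my best two with the real gene, measuring growth and titre.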